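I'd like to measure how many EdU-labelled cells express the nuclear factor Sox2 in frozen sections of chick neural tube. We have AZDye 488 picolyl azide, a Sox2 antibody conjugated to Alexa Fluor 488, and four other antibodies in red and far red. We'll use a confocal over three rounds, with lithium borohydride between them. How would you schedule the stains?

Two of your labels share both a colour and a location, so whichever comes first must be removable. Physically retained signals can defy a treatment that looks sufficient on paper. Short DNA, for example, stays with lightly fixed p53 protein on cold detergent gels, although the fixative reacts poorly with DNA and nobody knows what holds it.

If your clicked dye hangs on likewise through borohydride, every labelled nucleus could later seem to contain Sox2, and you would overcount progenitors.

In mouse paraffin tissue, clicked AZDye 488 remains bright after repeated treatments, whereas Alexa Fluor 488 on antibodies bleaches. I'd suspect that in chick too, and reimaging a spare clicked section after bleaching would settle it. Meanwhile, schedule Sox2 first. Image it, bleach at 1 mg/mL for 15 minutes, and make sure it has gone. Click in the final round, for 30 minutes in PBS with 0.2 µM azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Earlier borohydride shouldn't impair that reaction.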